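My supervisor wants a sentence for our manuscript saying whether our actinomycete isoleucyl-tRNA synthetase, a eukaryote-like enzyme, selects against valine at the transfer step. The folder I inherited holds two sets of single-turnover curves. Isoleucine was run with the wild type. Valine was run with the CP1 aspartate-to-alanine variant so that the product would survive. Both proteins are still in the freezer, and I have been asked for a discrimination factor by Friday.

The editing-site substitution can itself slow transfer, however remote it is from the synthetic site. Dividing the existing rates could therefore suggest roughly threefold discrimination where none exists. Such slowing is established in only one orthologue, but its absence in *E. coli* doesn't clear ours.

I need isoleucine transfer by the variant, and I'll expect a third of wild-type speed. Dividing blank-corrected product at three wild-type half-lives (t) by product at forty gives f, and k ≈ −ln(1 − f)/t. I'll then fit a curve spanning 0.25 to 4 mutant half-lives and report k(Ile)/k(Val), both from the variant.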